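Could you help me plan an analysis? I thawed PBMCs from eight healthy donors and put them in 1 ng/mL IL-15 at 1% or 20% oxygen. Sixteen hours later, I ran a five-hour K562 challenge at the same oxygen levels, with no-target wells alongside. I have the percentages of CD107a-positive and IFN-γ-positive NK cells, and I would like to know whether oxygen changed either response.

A straightforward paired comparison will do. Oxygen comparisons become misleading after about a week in IL-15, when normoxic NK cells have divided and apparently lost cytokine output, which can make hypoxic cells look better. Your experiment ended within a day of thawing, before resting NK cells begin dividing, so that cannot have happened here.

Subtract the matching no-target percentage from each stimulated value, then divide the 1% result by the 20% result for each donor. Plot both arms, run a paired test, and report the outcome as the effect of overnight hypoxia.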